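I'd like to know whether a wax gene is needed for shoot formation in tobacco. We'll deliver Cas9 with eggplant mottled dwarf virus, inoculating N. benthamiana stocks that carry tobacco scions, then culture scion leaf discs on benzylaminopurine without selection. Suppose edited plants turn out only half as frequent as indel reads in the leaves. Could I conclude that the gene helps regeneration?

Your edited cells differ from their neighbours in two ways, since they also received the delivery agent. When both differences pass through a growth step together, either could explain a deficit.

With this vector, halving is the ordinary outcome, apparently because uninfected cells make shoots more readily. You could credit your gene with an effect of infection. Your graft also leaves few mutants to count: tobacco on top edits about a third as well as tobacco underneath, probably because it becomes less thoroughly infected, though the evidence is slim.

Make tobacco the rootstock, retaining several leaves and their buds. Let an N. benthamiana scion heal for seven days, inoculate two of its leaves, and culture symptomatic tobacco side-shoot leaves. Run a guide against an unrelated, dispensable gene alongside. Expect that control to halve too, and suspect your gene only if its recovery falls clearly further.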